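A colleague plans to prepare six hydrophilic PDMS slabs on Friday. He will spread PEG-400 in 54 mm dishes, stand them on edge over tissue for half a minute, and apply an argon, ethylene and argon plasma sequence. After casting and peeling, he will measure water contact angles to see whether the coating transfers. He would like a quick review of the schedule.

The half-minute drain needs changing. Where a short drain leaves upward of about 50 μm of PEG, the skin fails to close and the slab repels water like uncoated PDMS. He should drain for 60 minutes under vacuum, then confirm by weighing that the layer is within about 30 μm, or 3.4 mg/cm². Heavier dishes need longer. The reason this works has not been settled, but the improvement is large, from around 115° to about 20° or below. He should add that hour, set the ethylene film to about 200 nm, and proceed.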